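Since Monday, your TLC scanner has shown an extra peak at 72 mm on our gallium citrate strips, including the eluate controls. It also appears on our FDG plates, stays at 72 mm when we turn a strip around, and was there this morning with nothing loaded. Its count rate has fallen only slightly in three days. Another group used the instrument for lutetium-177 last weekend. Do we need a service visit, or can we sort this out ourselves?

You can probably sort this out yourselves. A fixed peak with nothing loaded points to contamination on the bed or strip holder at 72 mm. Lutetium-177 is the likely source, as its 6.6 day half-life means it loses only about a quarter in three days.

1. Tell your radiation safety officer, and survey the surrounding bench and handling tools.
2. Wearing gloves, remove the holder and any liner or tape, then scan again. If the peak disappears, it is on something you removed. Otherwise, wipe test the bed around 72 mm. Gamma peaks at 113 and 208 keV confirm lutetium-177.
3. Switch off the instrument and clean the spot with swabs dampened with mild decontaminant, working inwards and treating them as radioactive waste. Avoid the fragile detector window.
4. Repeat the empty scan for your usual counting time or longer, then run a known strip.

If activity remains fixed, replace the holder or store it for decay, which takes about ten weeks. You only need a service visit if the contamination is inaccessible, or if the peak persists with no detectable activity, suggesting a detector fault.

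Review all results since Monday, because the extra counts could have raised or lowered reported purity. A disposable bed liner and a blank scan between groups will help prevent a repeat.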